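A sample that already contains an input responds poorly to more of it.

The human ion channel TRPM2, once inactivated by calcium, stays shut in an ordinary calcium-free wash. It probably clings to the remaining traces, since a stronger calcium-binding agent allows partial recovery.

Likewise, a shortened DNA-unwinding enzyme can work without added ATP even after overnight dialysis. It probably brings bound fuel through purification, which further dialysis and retesting can check. In both cases, nominal absence is mistaken for real absence.

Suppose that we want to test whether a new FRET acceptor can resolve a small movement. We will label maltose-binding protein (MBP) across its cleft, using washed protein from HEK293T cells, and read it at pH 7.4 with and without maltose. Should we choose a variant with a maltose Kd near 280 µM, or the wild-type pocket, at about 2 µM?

Here too a washed protein is presumed empty, though anything it retains would pre-empt the addition. A host molecule corresponds to the calcium or fuel, and maltose would seem inert, condemning a good acceptor.

Choose the weaker binder. Wild-type MBP can emerge from these cells closed, apparently on an endogenous ligand, despite its merely micromolar affinity for maltose. Unlike the channel and the enzyme, it has no established washing cure, and it stays closed even after ion exchange. Use W340A, the 280 µM variant, to obtain the open state, and close it with 10 mM maltose, which gives 97% occupancy.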